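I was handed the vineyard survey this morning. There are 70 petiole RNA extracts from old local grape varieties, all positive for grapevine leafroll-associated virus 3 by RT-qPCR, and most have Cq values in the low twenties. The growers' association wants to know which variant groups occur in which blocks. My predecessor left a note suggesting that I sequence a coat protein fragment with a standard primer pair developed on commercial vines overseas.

My first question is whether that pair was ever checked against the variants growing here. Low Cq values tell me there is plenty of template, but a different primer pair may still fail to bind it. I could lose whole groups and report only the familiar ones. Piling on degeneracy would thin out each matching primer.

So I will align recent regional sequences group by group and design one pair for each, around an informative stretch of roughly 200 bases. I want close 3′ matches and very few mixed positions, and I will move sites that cannot provide them. The pairs will go together into one-step RT-PCR at 0.2 µM per primer. Then I will gel-purify, sequence and compare with group references.

I am borrowing this reasoning from pig influenza, where support is modest, so I cannot forecast a yield in vines. A pilot covering every group, with the standard pair beside the pool, should tell me. Whenever a strong extract fails but another viral gene amplifies, I will examine the binding sites before rerunning it.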